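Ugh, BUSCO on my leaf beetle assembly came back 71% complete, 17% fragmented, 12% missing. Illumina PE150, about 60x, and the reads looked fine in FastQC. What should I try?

My best bet is that heterozygosity and repeats are breaking up the assembly. Both are common in leaf beetles, and FastQC won't reveal either. With 17% fragmented, many of the missing genes are probably there in pieces too small to recognise.

Start by counting 21-mers with KMC or Jellyfish and running GenomeScope. A strong peak at half the main depth, heterozygosity above about 1% and an oversized assembly point to split haplotypes. Include contigs down to 200 bp, since a 1 kb cutoff can hide the excess. To confirm, map the reads back: each finds its own allele, so depth and SNP rate fall below expectation. In that case, reassemble with Platanus at a few adjacent k-mer step sizes, since one small change can shatter an assembly. Or run Redundans on your current contigs to collapse and scaffold them, though it may not recover lost sequence. Pooling beetles makes this much worse, so use one individual if you resequence.

If GenomeScope's heterozygosity is low but the repeat fraction is large and the assembly is undersized, repeats are the likelier limit. MaSuRCA is worth one attempt, but more PE150 is unlikely to help because it can't span them.

The third possibility is that you have less than 60x of beetle, because the genome is bigger than assumed or many reads come from food plants and symbionts. Check your depth against the GenomeScope size and look for separate GC and coverage clusters in BlobToolKit. Remove clear contaminants, and top up if you're left below about 40x.

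While those run, try BUSCO with endopterygota_odb10 and whichever of Miniprot or MetaEuk you didn't use. A big improvement means gene detection was part of the problem, whereas an N50 below about 10 to 20 kb supports real fragmentation.

If one round of reassembly doesn't help much, I'd move to about 30x PacBio HiFi from a single beetle, assembled with hifiasm. Starve a few for two days and flash-freeze them now if they're seasonal, and ask about low-input libraries. If you only need gene sequences, RNA-seq assembled with Trinity is a cheaper fallback.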